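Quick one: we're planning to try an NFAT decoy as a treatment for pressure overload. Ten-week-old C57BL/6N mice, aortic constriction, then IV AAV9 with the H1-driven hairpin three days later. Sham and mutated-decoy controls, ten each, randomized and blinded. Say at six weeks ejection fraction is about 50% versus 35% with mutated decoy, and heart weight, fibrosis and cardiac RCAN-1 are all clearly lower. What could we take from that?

If this result misled you, where would the error have slipped past the controls? One candidate is the site of action. AAV9 also transduces liver and skeletal muscle, H1 is active broadly, and the mutated decoy cannot reveal NFAT inhibition elsewhere. But for that to explain 15 points of ejection fraction, a remote effect would have to protect a heart pumping against a fixed constriction. AAV9 transduces mouse cardiomyocytes well, NFAT drives their hypertrophy, and cardiac RCAN-1 falls, so cardiac action is much likelier. A contribution from elsewhere would still be a treatment benefit.

Another candidate is a harmful control, since strongly expressed hairpins can injure the heart. Toxicity would have to be much greater for the mutant despite a nearly identical sequence and the same dose. An ejection fraction of 35% is also quite ordinary six weeks after constriction in C57BL/6N mice, so I see little reason to suspect it.

The less visible step is molecular. H1 makes an RNA hairpin, whereas NFAT normally binds DNA, and RCAN-1 could fall with any relief of cardiac stress. The mutant comparison supports sequence dependence, but claiming direct sequestration would need binding evidence. That leaves the measured benefit intact.

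You could conclude that the decoy vector, given three days after constriction, preserves systolic function and reduces hypertrophy and fibrosis at six weeks, consistent with reduced cardiac NFAT signalling. That is a sound proof of concept for early treatment. It doesn't establish heart-restricted action or reversal of established failure.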